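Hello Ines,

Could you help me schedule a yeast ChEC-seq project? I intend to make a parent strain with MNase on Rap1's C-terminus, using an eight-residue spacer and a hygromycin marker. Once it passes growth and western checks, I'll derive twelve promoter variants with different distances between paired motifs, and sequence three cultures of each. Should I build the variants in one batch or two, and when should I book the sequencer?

Hello,

Your whole calendar rests on a closely tethered enzyme touching its substrate, and neither check tests that. A fusion can be intact, and its host protein fully functional, while the added enzyme is held somewhere useless. Every descendant then inherits the fault.

Expect that with this parent. Rap1 with C-terminal MNase cuts strongly on the long linker, but undetectably on the eight-residue one. Its C-terminal domain is predicted to sit above the parts that grip DNA, so inadequate reach is the likely, though unconfirmed, reason. You could finish twelve strains and 36 libraries before learning that none reports binding.

A shorter spacer isn't a dependable route to finer maps anyway, as it leaves Abf1 and Reb1 profiles much as they were. Build the parent with the usual linker of about 33 residues, and leave in the triple FLAG and cloning residues, which count towards its length. Then schedule two steps before any variants. First, run genomic DNA on a gel: you want calcium-dependent smearing by about 2.5 minutes, with little in the free MNase control. Second, sample between 10 and 60 seconds for the best signal over background at known sites, typically at 30–40. After that, make all twelve together and book the main run.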